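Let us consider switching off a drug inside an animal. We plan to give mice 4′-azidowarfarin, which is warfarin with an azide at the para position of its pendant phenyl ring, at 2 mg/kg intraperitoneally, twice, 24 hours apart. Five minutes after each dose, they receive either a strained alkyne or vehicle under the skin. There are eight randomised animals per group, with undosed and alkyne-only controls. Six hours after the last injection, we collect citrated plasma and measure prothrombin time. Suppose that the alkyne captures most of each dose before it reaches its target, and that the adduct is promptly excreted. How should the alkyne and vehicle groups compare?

The drug passes from the peritoneum to the liver, where it inhibits vitamin K epoxide reductase. Newly made factors II, VII, IX and X are then undercarboxylated, and prothrombin time lengthens as the existing functional factors disappear. Drug captured and excreted before reaching the enzyme cannot contribute. A five-minute head start would ordinarily raise doubts about interception, but successful capture is stipulated here.

One risk is that the analogue gives little anticoagulation to reverse, either because the substituent spoils binding or because the aryl azide is reduced to a less active amine. The 4-hydroxycoumarin core is intact, however, and the same para position carries a nitro group in the potent anticoagulant acenocoumarol. Some reduction is plausible, but it would have to remove most of the active exposure to erase the comparison. Retained activity is more likely, and the undosed controls will reveal its size.

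A second risk is that the uncaptured fraction still inhibits the enzyme fully. That would require 2 mg/kg to lie far above the saturating dose, which is unlikely for a warfarin-like compound in mice. Moreover, factor activity must fall substantially before prothrombin time moves much, so modest residual inhibition should have little effect.

Finally, six hours might seem too short for factor depletion, but sampling occurs about 30 hours after the first dose, enough for mouse factors to turn over substantially. Any drug or adduct carried into the citrated plasma has no direct effect on the clotting assay.

The mice given azidowarfarin and vehicle should therefore have clearly prolonged prothrombin times, while those given azidowarfarin and alkyne should have much shorter times, near or slightly above the undosed controls. Alkyne alone should leave the time normal. This would show prevention of anticoagulation by interception, without establishing rapid reversal once factors are already depleted.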